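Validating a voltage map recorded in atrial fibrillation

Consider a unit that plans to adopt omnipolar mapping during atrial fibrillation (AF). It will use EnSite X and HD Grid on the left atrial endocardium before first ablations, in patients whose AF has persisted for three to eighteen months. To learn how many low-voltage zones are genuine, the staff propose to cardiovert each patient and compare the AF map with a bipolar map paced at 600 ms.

A fair validation needs two pacing rates. In zones that look normal at 600 ms despite being low in AF, fast pacing cuts voltage by about half, and some nine in ten reappear at 250 ms. Absence from the slow map therefore does not demonstrate artefact.

Before ablation, record bipolar maps at 600 and 250 ms, changing nothing but the rate and retaining only beats with 1:1 capture. Leave out the pulmonary veins and mitral annulus, and match points under 3 mm apart across the surface. Use a threshold of 0.5 mV. Specify the required overlap in advance, because roughly 40% of the fast map will be low and some agreement will be accidental.

An AF zone that is low on the slow map is *fixed*. One that is low only on the fast map is *functional*, a term that denotes rate dependence and does not establish fibrosis. One that is normal on both is *unconfirmed*. When lost capture or renewed AF prevents testing of a vanished zone, it is *probably functional but untested*. Present the validation as a separate count for each group.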